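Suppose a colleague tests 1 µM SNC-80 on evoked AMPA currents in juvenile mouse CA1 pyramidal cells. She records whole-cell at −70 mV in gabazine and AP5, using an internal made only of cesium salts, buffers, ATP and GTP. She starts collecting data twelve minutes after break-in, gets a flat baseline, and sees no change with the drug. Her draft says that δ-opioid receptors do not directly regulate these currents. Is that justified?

No, because her internal lacks spermine. That omission lets AMPA currents rise to a plateau, even at −70 mV, and can hide enhancement by SNC-80. Her late start would have missed the rise. With spermine present, the drug enhances these currents despite GABA-A blockade.

Since not every lab gets the same result, she should interleave cells with and without 100 µM pipette spermine, keeping gabazine in the bath and recording from break-in. The claim should come out of her draft until she has made that comparison.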